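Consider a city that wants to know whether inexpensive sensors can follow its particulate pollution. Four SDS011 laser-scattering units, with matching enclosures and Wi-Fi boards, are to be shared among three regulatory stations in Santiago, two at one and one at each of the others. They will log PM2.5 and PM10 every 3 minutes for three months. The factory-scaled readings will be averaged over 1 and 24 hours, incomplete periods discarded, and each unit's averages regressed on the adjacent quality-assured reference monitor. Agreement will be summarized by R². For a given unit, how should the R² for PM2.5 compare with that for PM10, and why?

An SDS011 responds to light scattered by particles that a small fan draws through a laser beam, and converts that signal into mass using fixed assumptions. It responds best to particles around a micrometre across. Coarse particles scatter less per unit mass, are few in number, and are easily lost in the inlet. Its PM10 output is therefore largely an extrapolation from the fine particles it sees.

Even if the sensor saw no coarse particles at all, its PM10 would still correlate with the reference, because PM2.5 is part of PM10. It would simply miss independent variation in road and soil dust, which is substantial in dry Santiago. Factory scaling cannot repair this, since multiplying by a constant leaves R² unchanged.

Humidity could give a false signal, because water-swollen particles and fog scatter light while reference monitors measure approximately dry mass. Humid nights will add scatter, but they affect both channels and are unlikely to reverse their order. That would require fine-particle concentrations to vary very little, or the coarse fraction to track the optical signal unusually closely.

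Units may also differ in sensitivity. However, a stable gain or offset does not alter R², and the comparison here is between two channels of the same unit. Unit differences matter more for comparing sites, and the co-located pair gives a useful indication of their size.

For a given unit, R² should therefore be higher for PM2.5 than for PM10. Rough expectations are 0.5–0.85 for hourly PM2.5 and 0.2–0.6 for hourly PM10, depending on season and site. Daily averaging will usually improve both while preserving the order. The sensors should follow fine-particle trends usefully and PM10 less reliably, although slope and bias must also be examined before their absolute concentrations are trusted.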